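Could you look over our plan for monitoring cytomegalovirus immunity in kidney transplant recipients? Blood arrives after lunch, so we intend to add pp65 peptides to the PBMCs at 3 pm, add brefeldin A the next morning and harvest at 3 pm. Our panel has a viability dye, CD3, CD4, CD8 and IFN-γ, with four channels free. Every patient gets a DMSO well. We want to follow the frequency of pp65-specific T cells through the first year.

Use three of those free channels for TCRγδ, Vα7.2 and CD161. Over a full day, IFN-γ released by true responders can induce MAIT, γδ and NK cells to make their own, and these may outnumber the cells you want. The DMSO well lacks that trigger, so subtracting it leaves the excess. Adding CD69 would not help, because bystanders raise it too.

1. Gate live, single CD3+ lymphocytes, leaving NK cells behind.
2. Discard TCRγδ+ cells and Vα7.2+CD161-high MAIT cells. Require both MAIT markers, since each also occurs on conventional cells.
3. Split the remainder into CD4 and CD8, and calculate the IFN-γ+ percentage of each.
4. Subtract the DMSO percentage obtained through the same gates.

Expect the larger correction in CD8, where most MAIT cells sit. The evidence comes from SARS-CoV-2 spike peptides, so the size of the effect with pp65 and immunosuppression needs checking. Analyse your first few patients with and without exclusions, and include an eight-hour well. If you can rest cells overnight and routinely stimulate for eight hours, choose that schedule.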